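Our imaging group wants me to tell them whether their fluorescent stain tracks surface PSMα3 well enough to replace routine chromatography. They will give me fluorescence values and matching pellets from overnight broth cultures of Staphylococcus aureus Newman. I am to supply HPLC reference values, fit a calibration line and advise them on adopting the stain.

Most people would begin by digesting the pellets with lysostaphin, adding 2% CHAPS and treating the cleared lysate as the complete reference. For overnight Newman, though, that extract holds less PSMα3 than a wash of intact cells. I would be building an undercount into the calibration, and every later fluorescence reading would inherit it. Even a beautifully straight line would not reveal the bias.

Perhaps the peptide clings to liberated lipids or proteins, or perhaps it gets digested. I can't claim either, and my choice is the same regardless.

So I'll ask for pellets from 5 ml of culture and keep the cells whole. Each gets 300 µl of 6 M guanidine hydrochloride, a 10-minute vortex and a 5-minute spin at 20,400g. I'll prepare the supernatants for the reversed-phase column, convert peak areas using standards, and put both measurements on a per-cell basis.

The axis must read "extractable surface PSMα3", because washing may not strip everything. I'll fit the line to those values and judge the stain by how well it predicts washes from separate cultures.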